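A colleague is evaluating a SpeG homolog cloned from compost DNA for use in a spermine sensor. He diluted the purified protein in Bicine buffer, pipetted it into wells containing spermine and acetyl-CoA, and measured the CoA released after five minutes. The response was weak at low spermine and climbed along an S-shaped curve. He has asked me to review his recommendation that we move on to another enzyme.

The usual first move is to fit that curve and reject the candidate. However, SpeG that enters the reaction without polyamine can look about a thousand times less efficient and show sigmoidicity that primed enzyme lacks. Spermine binding between subunits may be responsible. He should repeat the assay with spermine in every enzyme dilution, pre-incubate at each assay concentration until longer waits change nothing, and add acetyl-CoA last, counting carried-over spermine. Few homologs have been checked, so an otherwise identical unprimed series should accompany it before he decides.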